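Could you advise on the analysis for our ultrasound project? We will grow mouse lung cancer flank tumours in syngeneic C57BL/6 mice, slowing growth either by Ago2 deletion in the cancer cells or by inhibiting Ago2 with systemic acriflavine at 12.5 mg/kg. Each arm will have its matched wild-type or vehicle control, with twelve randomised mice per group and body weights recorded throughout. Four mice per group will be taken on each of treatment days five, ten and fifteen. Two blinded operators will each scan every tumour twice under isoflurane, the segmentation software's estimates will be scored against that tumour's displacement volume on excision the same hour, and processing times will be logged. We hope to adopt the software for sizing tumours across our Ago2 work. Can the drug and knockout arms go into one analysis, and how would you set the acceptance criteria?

The comparison that matters is between two measurements of the same tumour. Acriflavine has actions beyond Ago2, including HIF inhibition, and reaches host tissues that the deletion leaves untouched. That would complicate pooling to infer Ago2 biology, but the reason a tumour grew slowly does not invalidate its displacement volume. The drug's fluorescence is irrelevant to ultrasound, and excision within the hour leaves little time for growth.

Segmentation does need a visible boundary, and software tuned on ordinary tumours could struggle if treatment changed necrosis or thinned the surrounding fat. I would expect flank tumours to remain well outlined, though that is not certain. Any such failure would appear as disagreement with displacement, and your matched controls, weights and three harvest days will help separate treatment from size. Displacement itself is proportionally noisier for tiny tumours, which the tolerance can accommodate. With 48 animals you can estimate overall agreement reasonably well, although four per group per day cannot support separate verdicts.

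Go ahead as designed and analyse the arms together. Model the log ratio of software to displacement volume, with group, size and operator as fixed effects and tumour as a random effect, so that 192 scans are not treated as independent. Calculate limits of agreement for a single scan, assuming that is how you will work later. Fix the criteria before unblinding, according to the smallest growth difference you need to detect. Reasonable values would be mean bias within 10%, 95% limits of agreement within 25% (or 25 mm³ below 100 mm³), and within-operator and between-operator variation below 10%. Require each treatment's bias to lie within ten percentage points of its control's, reporting the confidence intervals, and adopt the software if it passes with a processing time your workload can sustain.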